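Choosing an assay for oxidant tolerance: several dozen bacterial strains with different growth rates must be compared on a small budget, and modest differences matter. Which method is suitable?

Use a broth dose-response assay in 96-well plates, and compare the concentration that halves each strain's growth relative to its own untreated control (the IC50). This is cheap and largely corrects for growth rate. Disc diffusion tends to make slow growers look more sensitive, while twofold MIC steps are too coarse for modest differences.

Find the range with a twofold pilot, then run eight to ten concentrations about 1.3-fold apart, plus untreated wells and blanks. For hydrogen peroxide, a pilot spanning roughly 0.02 to 10 mM covers many bacteria. Inoculate 150 to 200 µL per well with exponential cells at about 500,000 CFU/mL. Match the inocula carefully, because cells consume peroxide and denser cultures look more tolerant. Use one batch of medium, without pyruvate or other added scavengers, and dilute the oxidant fresh each day.

Read each strain when its own untreated control reaches a set point in late exponential growth, so that all are compared after a similar number of doublings. Occasional readings are enough if you group fast and slow growers on separate plates. With continuous readings, also record the extra lag, which is often peroxide's main effect.

Run at least three independent cultures on different days, vary their positions, fill the edge wells with water and put one reference strain on every plate. Fit the curves and compare log IC50 values with confidence intervals. Finally, plot IC50 against untreated growth rate to see whether growth still explains the ranking.

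A timed killing assay is better if you care about surviving a sudden dose, or if growth rates differ several-fold. Expose equal densities for 30 minutes, stop the peroxide with catalase, and count 10 µL drops of serial dilutions against an untreated sample. It takes more labour, but is also a good check on your best and worst strains. Without a plate reader, spot dilutions on fresh oxidant agar and score each strain against its growth on plain agar. Find that dose range on the agar itself, since an oxidant such as diamide can block colonies at doses well below those that only delay a broth culture.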